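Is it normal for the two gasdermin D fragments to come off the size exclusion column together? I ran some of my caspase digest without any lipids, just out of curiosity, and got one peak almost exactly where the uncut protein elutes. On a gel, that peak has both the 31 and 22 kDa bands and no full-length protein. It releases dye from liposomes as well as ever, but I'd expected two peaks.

Yes, that's normal. Caspase cuts the linker, but the 31 kDa N-terminal and 22 kDa C-terminal domains stay bound through their noncovalent autoinhibitory interface. The complex has essentially the same mass and shape as uncut protein, so it elutes in the same place, while SDS separates the fragments on the gel.

Membranes containing acidic lipids, such as cardiolipin or phosphoinositides, let the N-terminal domain leave its partner and form pores. With complete cleavage and normal dye release, your prep is fine to use. There's no need to separate the fragments, especially as the free N-terminal domain tends to aggregate.

If you'd like to see them part, incubate with your liposomes and ultracentrifuge. The 31 kDa band should mostly pellet, leaving the 22 kDa band in the supernatant.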